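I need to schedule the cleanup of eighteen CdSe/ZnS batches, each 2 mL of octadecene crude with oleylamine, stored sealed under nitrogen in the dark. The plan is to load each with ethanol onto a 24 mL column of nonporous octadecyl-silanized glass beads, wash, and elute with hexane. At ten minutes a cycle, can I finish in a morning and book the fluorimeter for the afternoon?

Ageing in the queue hardly concerns me, since the vials are protected from air and light. But my timetable assumes that one pass catches most of each batch, and the loading solvent comes from a method that collects things differently. A centrifuge only needs particles to clump. A smooth bed needs something to hold them, and if that is a film of their original liquid, dissolving the liquid takes away the grip.

Here the film is octadecene. Ethanol leaves less of it on the beads, and the agglomerates it makes don't adhere on their own. I can't put a number on the loss, but I could stay perfectly on schedule while sending dots from all eighteen batches to waste.

So I'll load with methanol, which leaves the oil as a separate phase that wets the beads. First I'll shake a little crude with beads and methanol under UV and look for fluorescent coated beads. Each run then gets methanol conditioning, loading with methanol, and about 2 VE of methanol wash, VE being the volume that elutes 99.5% of a dye pulse. Ethanol, the stronger extractant, comes only after that, for about 0.5 VE before the hexane. I'll book the fluorimeter once a first run recovers roughly 80%.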